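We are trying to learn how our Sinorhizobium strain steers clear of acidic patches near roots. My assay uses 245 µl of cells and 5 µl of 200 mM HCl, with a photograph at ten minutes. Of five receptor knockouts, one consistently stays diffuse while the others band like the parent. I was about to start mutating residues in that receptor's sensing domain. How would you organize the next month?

Photographs like yours arise from two overlapping events. Acid first forms a gradient, then spreads and can lower pH everywhere, in your case at a mixed dose of 4 mM. A diffuse culture at ten minutes may therefore contain cells that avoid local acid perfectly well. Rescuing the gene or buffering away the band would not tell you.

Postpone the residue work. In week one, titrate fresh and spent medium, and set up a microinjection needle releasing 25–100 mM HCl at around 0.4 picoliters per minute into 270 µl. Confirm that overall pH holds and that flow leaves a motile, nonchemotactic strain undisturbed.

Next, take three or more movies per knockout, covering five seconds before needle entry and 30 after. Normalize swimmer counts to the period before entry and compare how quickly they fall.

Spend the remaining time combining deletions, including those that banded normally, since either of two receptors may suffice. Pursue those whose removal eliminates immediate escape. The warning comes from a single species, so your candidate may survive this check.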